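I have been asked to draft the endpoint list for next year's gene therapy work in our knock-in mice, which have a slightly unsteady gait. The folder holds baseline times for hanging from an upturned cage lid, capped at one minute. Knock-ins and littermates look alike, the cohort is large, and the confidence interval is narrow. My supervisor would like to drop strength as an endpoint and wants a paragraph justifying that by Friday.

Dropping the endpoint assumes there is little weakness to treat, and these times cannot tell me that. An impaired mouse can last the minute by staying put, hooking its hind paws and winding its tail around a bar. The narrow interval describes lid time and leaves room for a large strength deficit.

I need footage scored for movement, hooking and wrapping. I also need a task that makes them lift their hindquarters and travel, so I'll mount a 3 mm metal rod, about 90 cm long, between posts roughly 60 cm above padding. Each mouse gets three trials of up to 60 seconds. I'll record falls, hind paw lifts and travel, counting arrival at a post as success.

Since only controls may improve, I'll compare each trial separately, using Welch's test, or censoring successes if they are common. Most practiced controls should manage, and times should agree with the footage. That check matters because the approach rests on one mutant line. Rod failure could also reflect poor coordination.

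Friday's paragraph will say that hang time did not differ, compensation or the cap could hide weakness, and strength remains unresolved. The endpoint stays for now.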